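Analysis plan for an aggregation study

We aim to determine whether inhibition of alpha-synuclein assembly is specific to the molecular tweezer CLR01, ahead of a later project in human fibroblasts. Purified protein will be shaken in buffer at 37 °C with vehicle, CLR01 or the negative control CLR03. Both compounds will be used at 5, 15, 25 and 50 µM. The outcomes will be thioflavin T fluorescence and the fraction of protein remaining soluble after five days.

The primary comparison will be between CLR01 and CLR03 at equal concentrations. We considered whether the control needs a lower maximum dose, as it does in serum-free human fibroblasts. Those cells tolerate 50 µM CLR01 but lose metabolic viability within a day when CLR03 exceeds about 17 µM. The later project will therefore default to pairs at 15 µM or below, vehicle comparisons for higher CLR01 doses and parallel viability measurements, with both limits checked for any different medium or duration.

Both of the present outcomes come from purified protein. Neither depends on the survival or metabolism of a cell, so the fibroblast limit gives no reason to shorten the CLR03 series.

For each run, we will subtract the fluorescence of protein-free blanks containing the corresponding compound and express both outcomes relative to vehicle. We will then estimate the difference between compounds at each concentration, with a 95% confidence interval across independent runs. All four matched pairs, through 50 µM, will count toward the conclusion about specificity.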